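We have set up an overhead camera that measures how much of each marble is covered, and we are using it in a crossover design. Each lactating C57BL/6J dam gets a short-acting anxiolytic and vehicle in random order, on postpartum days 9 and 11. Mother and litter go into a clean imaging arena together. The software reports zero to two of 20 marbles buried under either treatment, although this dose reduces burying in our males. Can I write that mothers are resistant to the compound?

A claim of resistance would mistake a lack of room to fall for a lack of drug action. Dams accompanied by pups barely bury, even in an unfamiliar arena. Neither precise imaging nor using each mouse as her own control can fix that.

Repeat the crossover with the litter kept warm in a room the mother cannot hear. Standardize litter size, and use the same separation period in both sessions: 30 minutes of settling on 5 cm of sawdust, then 20 minutes with 20 marbles. Set the software threshold at two-thirds coverage.

Support for this is limited, and repeated separation may alter scores, so first image untreated dams with and without litters on both days. Subtract the with-litter mean from the separated mean to see how much reduction you could detect. Find your dose in separated dams too, since sensitivity in nonlactating mice may not transfer.

Analyze within-dam differences, allowing for test day, after confirming washout, substantial vehicle burying and unimpaired movement. Your conclusion will apply to burying while separated from pups.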